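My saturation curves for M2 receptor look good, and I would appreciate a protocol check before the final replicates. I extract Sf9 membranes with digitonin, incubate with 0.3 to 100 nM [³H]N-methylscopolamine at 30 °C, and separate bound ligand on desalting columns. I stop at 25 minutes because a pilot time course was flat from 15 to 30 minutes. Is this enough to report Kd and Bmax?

Your pilot probably ended on top of a peak. In this preparation, binding is greatest at around 20 minutes, then falls substantially and holds steady between 9 and 21 hours. The sites appear to relax slowly to lower affinity, so a 25-minute curve makes binding look tighter, more abundant, or both. Plan on about 15 hours and a Kd near 10 nM.

First extend the pilot at 2, 10, and 80 nM. Keep your early points and add 1, 3, 6, 9, 15, and 21 hours, each with a nonspecific blank. Fit specific binding to

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t).

Here A is the declining amplitude, and the two rate constants describe the fall and the rise. Let the plateau P float, since fixing it at zero assumes that all the binding will be lost. A stable positive plateau favors redistribution, while continuing loss suggests inactivation.

Once 15 hours proves to be on the plateau at all three concentrations, run your final replicates then, and check that they agree with the pilot's endpoints.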